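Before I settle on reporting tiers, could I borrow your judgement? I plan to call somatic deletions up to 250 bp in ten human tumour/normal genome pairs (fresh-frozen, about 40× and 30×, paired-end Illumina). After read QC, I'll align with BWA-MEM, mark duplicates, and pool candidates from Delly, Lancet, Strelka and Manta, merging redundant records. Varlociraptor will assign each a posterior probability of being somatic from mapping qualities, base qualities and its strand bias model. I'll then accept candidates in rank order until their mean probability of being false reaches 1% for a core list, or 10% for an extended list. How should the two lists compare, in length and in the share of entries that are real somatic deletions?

Both lists come from one ranking, so the core sits inside the extended list. The mean probability of being false estimates each list's false fraction, provided the probabilities are reasonably calibrated.

Mapping and base qualities are approximate, so could they be optimistic enough to spoil that? Many false candidates would need strong support in the tumour and none in the normal. Confident deletions usually rest on several fragments realigned against both alleles, so modest score errors rarely reverse them. Systematic mismapping tends to appear in the matched normal too, one-strand artefacts are modelled, and frozen tissue avoids fixation damage. At these depths, I'd use the nominal rates as reasonable approximations and keep your tiers.

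The extended list should be longer, gaining mostly deletions with lower allele fractions or thinner support, although how much longer depends on your tumours. Those additions alone will be more than 10% false in expectation, since the core dilutes them. Expect roughly 99% real somatic deletions in the shorter core list and roughly 90% in the extended list, which recovers more true deletions overall.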